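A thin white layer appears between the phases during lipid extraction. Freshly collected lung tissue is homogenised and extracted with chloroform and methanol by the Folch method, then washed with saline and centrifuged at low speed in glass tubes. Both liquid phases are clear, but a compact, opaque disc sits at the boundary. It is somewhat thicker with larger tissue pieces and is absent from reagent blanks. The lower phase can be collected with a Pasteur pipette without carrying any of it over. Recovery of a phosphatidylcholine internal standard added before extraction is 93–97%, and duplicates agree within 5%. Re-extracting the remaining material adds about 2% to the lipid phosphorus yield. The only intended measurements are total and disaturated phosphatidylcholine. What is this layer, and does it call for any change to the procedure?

The disc is denatured tissue protein with some cell debris, and it calls for no change. Chloroform and methanol precipitate protein, which is insoluble in both phases and collects between them. That is why it grows with the amount of tissue and is missing from the blanks.

Your checks show that it is retaining very little lipid. Recovery of 93–97% and close duplicates indicate good partitioning and handling. An added standard cannot prove that lipid was fully released from the tissue, but the mere 2% gained on re-extraction covers that point. A routine second extraction is not worthwhile for total and disaturated phosphatidylcholine.

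Keep to about 20 volumes of 2:1 chloroform and methanol, washed with 0.2 volumes of saline, and use similar tissue weights throughout. When collecting the lower phase, expel a little air as the pipette passes the disc to keep protein out of the tip.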